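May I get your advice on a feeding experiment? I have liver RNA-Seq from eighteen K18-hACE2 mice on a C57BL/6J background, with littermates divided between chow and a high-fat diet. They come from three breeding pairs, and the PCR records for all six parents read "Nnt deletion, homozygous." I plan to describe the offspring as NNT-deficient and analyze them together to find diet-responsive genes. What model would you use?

Your description and your pooling are both sound. Calling K18-hACE2 mice deficient goes wrong when the claim rests on a supplier's label or a history of backcrossing, because the line was founded partly on SJL/J and can retain intact Nnt. Your claim rests on tested parents. Each sire and dam had only the deleted allele to pass on, so all eighteen offspring are homozygous too, and there is no need to test them individually.

Go ahead with an ordinary differential expression analysis. Check library quality, filter out genes with very low counts, and inspect a principal component plot for outliers. Fit the raw counts in DESeq2 or edgeR with litter and diet as terms, adding sex if you used both. Test the diet coefficient and control the false discovery rate. Nnt needs no term because it is the same in every mouse.

In your methods, give the breeding history and state that the offspring's Nnt status follows from the parental genotypes. Your results will describe the diet response in NNT-deficient animals.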